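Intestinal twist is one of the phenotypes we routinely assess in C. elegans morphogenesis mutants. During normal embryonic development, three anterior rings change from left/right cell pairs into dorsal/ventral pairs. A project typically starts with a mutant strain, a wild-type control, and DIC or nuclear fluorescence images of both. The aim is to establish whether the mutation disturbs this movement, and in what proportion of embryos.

1. Label gut membranes and surrounding membranes in separate colours. Nuclei can look rotated inside stationary cells, hiding most of a defect.
2. Record from before 340 minutes until about 440. Knowing which cell started on the right exposes backward rotation.
3. Draw the midline on transverse views, from the ventral neurons to the hypodermis between the dorsal muscles. Unrotated cells meet along this line.
4. Accept rotation only if both cell contacts have circled the same way, leaving one cell dorsal and one ventral. Mutants can displace one contact without turning.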